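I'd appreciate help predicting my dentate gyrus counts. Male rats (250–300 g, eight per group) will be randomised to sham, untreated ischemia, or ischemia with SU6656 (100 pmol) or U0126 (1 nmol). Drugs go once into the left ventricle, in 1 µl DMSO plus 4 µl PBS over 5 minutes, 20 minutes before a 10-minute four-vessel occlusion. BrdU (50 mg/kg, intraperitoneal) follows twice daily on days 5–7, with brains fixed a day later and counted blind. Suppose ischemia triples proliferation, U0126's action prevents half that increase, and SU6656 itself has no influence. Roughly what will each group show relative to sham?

I'll start by setting sham to 1. Ischemia takes that to 3, an increase of 2, and preventing half of that increase leaves 2. What I need to check is whether the injection adds anything beyond each drug's own action.

Both drug groups receive DMSO and a needle track, which the untreated ischemic rats lack. DMSO can scavenge radicals and affect ischemic injury, so could it blunt proliferation by itself? The injectate is 20% DMSO, but that is only 1 µl, delivered slowly into a few hundred microlitres of cerebrospinal fluid. I'd roughly estimate a few percent locally at first, falling below 1% with mixing and clearing over hours. The total is about 4 mg/kg, far below the systemic doses usually associated with neuroprotection. To mimic U0126, that brief exposure would have to remove a third of the labelled cells five to seven days later, which seems unlikely. The needle injury is also small and lies outside the dentate gyrus. A vehicle group would test this directly, although SU6656 matching untreated ischemia would already argue against a sizeable solvent effect.

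I also wonder whether a left-sided injection could favour the left hippocampus. It might, so I'd record the sides separately, but the ventricles communicate, and your assumption already specifies how effective U0126 is.

I therefore expect BrdU counts of roughly 1× for sham, 3× for untreated ischemia, 3× for ischemia with SU6656 and 2× for ischemia with U0126.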